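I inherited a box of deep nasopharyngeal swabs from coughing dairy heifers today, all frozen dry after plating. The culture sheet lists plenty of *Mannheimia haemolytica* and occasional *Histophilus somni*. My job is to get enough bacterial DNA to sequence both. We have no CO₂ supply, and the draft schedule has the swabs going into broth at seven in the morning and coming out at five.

Lacking CO₂ needn't rule out *H. somni*, which can multiply from swabs in aerated brain heart infusion with 1% glucose. Five o'clock worries me more. *Mannheimia* flattens around 8 hours and total 16S around 10, but *H. somni* peaks nearer 14. Those timings are thinly supported, so I'll stir known positives and negatives individually at 35°C, sampling at zero and two-hourly from 8 through 16 hours. I'll plot each species' qPCR signal, keeping its culture positives separate, and harvest where both targets are jointly highest and clear of the negatives.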